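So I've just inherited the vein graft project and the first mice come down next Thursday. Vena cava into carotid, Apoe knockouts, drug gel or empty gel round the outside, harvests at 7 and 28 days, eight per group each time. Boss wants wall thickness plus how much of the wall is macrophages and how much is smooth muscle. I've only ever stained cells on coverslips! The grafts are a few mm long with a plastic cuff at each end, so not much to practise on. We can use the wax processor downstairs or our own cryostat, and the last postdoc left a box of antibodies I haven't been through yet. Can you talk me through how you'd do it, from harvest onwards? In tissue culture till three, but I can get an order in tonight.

I'd use paraffin, which gives better morphology and easier serial sections from tiny grafts. Frozen is better only if you need Oil Red O or a fixation-sensitive antibody.

- Perfuse through the left ventricle with PBS, then 4% paraformaldehyde for five minutes at about 100 mmHg, so the vein fixes open. Remove the graft with its cuffs, leaving the adventitia, and mark the proximal end with a suture.
- Fix overnight, then move to 70% ethanol. Trim off the cuffs, set the graft in agarose so it can't get lost, process on a short biopsy cycle and embed upright.
- Cut 5 µm sections at about six levels, 150 to 200 µm apart, avoiding the cuffed ends. Keep spares on charged slides.
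- Stain each level with elastic van Gieson. Trace the lumen and outer wall, convert the perimeters to radii and subtract for thickness. Agree the outer boundary beforehand, since veins have indistinct layers.
- On adjacent sections, stain CD68 for macrophages and alpha smooth muscle actin. Start with 20 minutes of heat retrieval in pH 6 citrate, peroxide and serum blocks, primary overnight at 4°C, then HRP polymer and DAB. Include spleen, carotid and a no-primary control.
- Measure positive area as a percentage of wall area, blinded, averaging to one value per mouse. Expect little actin at day 7, because many of the vein's smooth muscle cells die early.

Check the box at three, then order whatever's missing: paraffin-validated rabbit antibodies against mouse CD68 and actin, an anti-rabbit polymer kit, DAB and the elastic stain. Rabbit primaries avoid mouse-on-mouse background. If you find Mac-2, it works well in wax, but I'd keep it as a second marker. In plaques it misses a share of macrophages that shifts with stage and treatment, and it might in grafts too. The rat CD68 clone FA-11 is best kept for frozen sections.

Before Thursday, take vena cava and carotid from a spare mouse and practise the whole run on those.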